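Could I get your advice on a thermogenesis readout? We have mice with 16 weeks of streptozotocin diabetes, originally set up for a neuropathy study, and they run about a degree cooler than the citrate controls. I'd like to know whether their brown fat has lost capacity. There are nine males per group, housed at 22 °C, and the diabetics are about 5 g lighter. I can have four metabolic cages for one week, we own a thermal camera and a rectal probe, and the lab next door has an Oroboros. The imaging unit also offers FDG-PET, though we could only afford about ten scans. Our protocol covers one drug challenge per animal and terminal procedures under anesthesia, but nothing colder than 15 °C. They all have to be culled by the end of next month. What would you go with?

I'd measure the oxygen consumption response to CL-316,243 in awake mice, then total UCP1 per depot at the cull. CL stimulates the fat directly, so it tests capacity even if neuropathy has damaged the depot's nerve supply.

Run two diabetics and two controls a day, which takes five days and leaves two spare. Acclimate them overnight with food and plenty of water, and hold them at 30 °C for at least two hours of baseline. If your protocol allows, inject saline first to gauge the handling response. Once that settles, give CL at 1 mg/kg subcutaneously and record for three hours. Compare the absolute rise per mouse, with body weight as a covariate.

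If you can't warm the cages, warm the room rather than switching to pentobarbital. The heart and lungs must still deliver the extra oxygen, and mice with autonomic neuropathy may not manage that under anesthesia, making normal brown fat look deficient.

Allow a week before culling. Weigh the whole interscapular depot, use one lobe for UCP1 and tyrosine hydroxylase blots, and scale to total depot protein. Split the other between histology and the Oroboros, measuring GDP-sensitive respiration on pyruvate and malate with fatty acid-free BSA. Practice on spare tissue first. This assay matters because STZ mice have little white fat, so they could respond poorly to CL simply for lack of fuel.

A smaller CL response with less UCP1 and GDP-sensitive respiration means lost capacity. A small response with normal tissue suggests a fuel, signaling or circulatory problem. If both are normal, look to reduced sympathetic drive or greater heat loss, using the tyrosine hydroxylase blot and thermal images of the tail as first clues.

I'd skip PET, since hyperglycemia and insulin deficiency distort FDG uptake regardless of thermogenesis. A 15 °C challenge also won't isolate brown fat, because shivering and insulation contribute. Record glucose and rectal temperature before each run, and change bedding and check the desiccant daily, as polyuria makes the chambers humid.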